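What does a search miss when it accepts only the classic signal? Gene editors usually seek Cas9 targets beside its preferred DNA motif. Yet Cas9 weakly recognises a second motif, sometimes well enough to make a useful nick, so the standard search can overlook a good guide.

Hearing researchers test whether brain activity follows a pulsing tone by looking at its central frequency. A few healthy listeners respond detectably only at a weaker side frequency, for uncertain reasons, and are scored as nonresponders. Both rules describe the typical positive and so lose the unusual one.

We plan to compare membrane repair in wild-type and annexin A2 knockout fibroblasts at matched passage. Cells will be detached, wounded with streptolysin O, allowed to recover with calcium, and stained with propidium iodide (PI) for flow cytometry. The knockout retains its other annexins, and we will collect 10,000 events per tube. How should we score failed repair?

Scoring needs a definition of failure, and one modelled on the obvious cases will exclude mild ones. The PI-bright peak is our preferred motif or central frequency. With other annexins remaining, knockout cells may reseal partly and admit just a little dye, probably through leftover pores. A gate in the valley between the peaks would call them repaired, making the knockout look normal.

There is no second place to search here, so move the boundary. Shorten recovery too, since slow cells may catch up after one mild dose and five minutes. Results differ between labs, so check the effect in your cells.

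1. Bind toxin on ice for five minutes at 50–300 ng/ml, including no-toxin and calcium-free controls.
2. Allow one to two minutes of repair at 37 °C, chill, and then add PI.
3. Gate at the upper edge of each genotype's no-toxin peak, holding this fixed across doses.
4. Confirm similar wounding without calcium, then compare genotypes where wild-type cells begin to fail.
5. Overlay histograms, looking for intermediate cells or a right-shifted dim peak.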